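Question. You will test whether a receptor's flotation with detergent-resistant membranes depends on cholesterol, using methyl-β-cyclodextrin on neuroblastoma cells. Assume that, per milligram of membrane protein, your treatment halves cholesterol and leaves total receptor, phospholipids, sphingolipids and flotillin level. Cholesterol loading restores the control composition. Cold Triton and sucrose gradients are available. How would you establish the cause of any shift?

Model answer. Receptor loss might imitate redistribution, but total receptor is constant. The inference rests on one extracting agent, which overcredits its target if it also removes something else supporting the outcome. Cyclodextrin can do so, lowering phosphatidylcholine and sphingolipid shares while bulk cholesterol looks steady and add-back still rescues. Laboratories' results are mixed, which is why composition needs checking for each system.

Here that information is supplied. Only cholesterol falls, and loading replaces it without overshoot, so ordinary depletion and add-back will serve. Run vehicle, treated, add-back and time-matched recovery gradients in three independent experiments, and divide buoyant receptor signal by the total across fractions. A fall that add-back returns to baseline supports cholesterol loss as the cause.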